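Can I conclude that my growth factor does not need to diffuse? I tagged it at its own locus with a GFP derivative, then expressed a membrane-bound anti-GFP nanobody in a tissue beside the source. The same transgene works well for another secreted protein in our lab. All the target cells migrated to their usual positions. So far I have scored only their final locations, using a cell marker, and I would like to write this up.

**Best answer:** You scored positions without imaging capture. A nanobody that traps one ligand can miss another despite a compatible tag, so normal migration proves nothing yet. Look for ligand accumulating on the trap tissue. If there is none, express the receptor isoform that binds your ligand there instead. Confirm accumulation, then measure depletion in correctly positioned target cells against stage-matched controls, since distance from the source affects uptake. Expect a partial phenotype. With worm EGL-17, a receptor sink misplaces only about half the cells, because little ligand can suffice.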